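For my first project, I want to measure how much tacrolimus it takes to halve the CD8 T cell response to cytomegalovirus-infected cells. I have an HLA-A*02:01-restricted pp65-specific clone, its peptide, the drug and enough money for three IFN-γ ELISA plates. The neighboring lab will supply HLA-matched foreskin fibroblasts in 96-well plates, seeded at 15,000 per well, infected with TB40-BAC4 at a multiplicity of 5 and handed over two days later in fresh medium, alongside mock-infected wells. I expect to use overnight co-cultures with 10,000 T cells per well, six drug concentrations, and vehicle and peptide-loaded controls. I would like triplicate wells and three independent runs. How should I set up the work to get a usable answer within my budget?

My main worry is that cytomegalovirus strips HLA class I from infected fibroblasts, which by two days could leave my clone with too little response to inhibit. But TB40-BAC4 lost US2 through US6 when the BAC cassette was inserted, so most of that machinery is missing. It still has US11, however, which degrades HLA-A2 and will have had two days to act. Could one remaining gene be enough to leave me nothing to inhibit? Counting deleted genes cannot answer that, and neither can a peptide control, which bypasses antigen processing. Recognition can differ between labs with the clone, virus dose and timing, so I need to measure mine first.

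I will start with a drug-free pilot of mock, peptide-loaded and two-day infected targets, plus targets that receive T cells at infection, before evasion develops. Triplicates read undiluted, with sixteen wells for standards and blanks, take 28 wells of a strip plate. Three titrations at 43 wells each still fit comfortably.

I will titrate only on an infected condition that clearly exceeds mock, and hold the remaining plates if neither does. Each of the three runs will use vehicle and six fivefold steps from 0.016 to 50 nM, from which I will fit the concentration that halves the mock-subtracted response.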